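A fluorescent sensor fixed in positively charged fibers can stay dark when offered the peptide that should light it. After stripping and refolding in low salt, its empty pocket probably sticks to the fiber.

The dye indocyanine green, scanned photoacoustically in narrow PTFE tubing, can appear as a ring instead of a disc, probably because it coats the wall. Both holders apparently bind what they hold.

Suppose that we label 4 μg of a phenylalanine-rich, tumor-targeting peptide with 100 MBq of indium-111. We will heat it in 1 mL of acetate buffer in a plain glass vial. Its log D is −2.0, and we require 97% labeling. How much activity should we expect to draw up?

A trace of solute again faces ample surface, where many feeble contacts can add up to firm attachment.

| Molecule | Surface | Likely cost |
|---|---|---|
| Sensor | Fiber | Blocked pocket |
| Dye | Tubing | Distorted image |
| Peptide | Vial | Short dose |

Suspect much less than 97 MBq. Ordinary glass can hold over four fifths of a comparable technetium peptide, whose hydrophobic residues remain sticky despite a negative log D. Whether this one follows needs measuring.

Compare the planned preparation with 5, 15 and 30 μg in silanized glass, which should release more. Assay each emptied vial and its liquid, correcting for decay. Added carrier needn't spoil the images, since tumor uptake can peak at intermediate molar activity. Find this tracer's useful range by biodistribution, and pick a mass within it that gives reproducible recovery.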